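When counting strands in two-tetrad DNA G-quadruplexes on a native gel, it is natural to expect folded monomers to outrun unfolded strands and to call slower bands dimers. Yet some monomer-forming oligonucleotides run slightly behind unfolded DNA, alongside multimers, at about 15 to 20 bp on a duplex ladder. This happens with thymidine-loop DNA folded at 8 µM in 150 mM KCl and run on ice-cooled 20% gels containing 25 mM KCl.

Mobility tracks fold, even at identical length and composition. Baskets run ahead of 10 bp and clockwise chairs just ahead of 15 bp, so the usual reading is right for them. The slow monomer-formers have a two-nucleotide central loop between outer loops of three, or three and four. They also form multimers at 400 µM, but when dilute they are mostly monomeric and melt without hysteresis. The version with equal outer loops folds as an anticlockwise chair, and the others probably do too. That topology is a likely but unproven explanation for the slow band, which could instead reflect association during the run.

You can tell monomers from multimers by transferring the sample into D2O and following its imino NMR signals. Two-tetrad monomers lose them all immediately, whereas multimers keep several overnight. If only a small fraction survives, suspect a mixture of both.

Imino shifts also work: monomers give several peaks above 12.0 ppm, while multimers resonate mostly below 11.7 ppm. For mixtures, dilute DNA and potassium tenfold, separately, and assign peaks that gain relative intensity to monomers. Both concentrations set the balance, with potassium usually shifting it more, and DNA that is multimeric at 400 µM can still give fast bands at 8 µM. Melting hysteresis at 295 nm and 0.2°C per minute points to multimers, but its absence in a dilute sample doesn't exclude them at NMR concentration.

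These patterns apply to thymidine loops of one to four nucleotides without flanking bases. Don't assume they carry over to other loops, three-tetrad cores, RNA, sodium or other gel conditions.

To check a slow band cheaply, equilibrate the DNA at about 1, 8 and 80 µM and load equal amounts beside a known fast monomer and the same oligonucleotide in lithium, which runs slightly ahead of unfolded DNA in potassium. A band that gains share or shifts upward with concentration suggests association.

When a band runs at or just behind unfolded DNA, leave its strand number unassigned until you have evidence beyond its position.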